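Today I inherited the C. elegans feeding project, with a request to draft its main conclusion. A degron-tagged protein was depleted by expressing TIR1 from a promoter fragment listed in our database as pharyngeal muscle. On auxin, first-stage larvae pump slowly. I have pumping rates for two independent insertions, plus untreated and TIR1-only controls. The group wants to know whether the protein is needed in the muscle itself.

These rates come from worms that lose the protein wherever that fragment makes TIR1. Our database entry may describe adults, and pharyngeal neurons, glands and marginal cells are packed beside the muscle. Both insertions use the same fragment, so their agreement tells me little about location.

I therefore need a nuclear reporter driven by that exact fragment, imaged in first-stage larvae with the assay's food and temperature. I will identify every pharyngeal nucleus by position and appearance under Nomarski optics before looking at fluorescence, and check my totals against the known anatomy. I will record expression outside the pharynx separately.

For each cell class, I will divide labeled nuclei by total nuclei. I will also divide labeled muscle nuclei by all labeled nuclei to see how selective the fragment is.

If neurons light up substantially, my draft must name both muscle and neurons, although that would not prove a neuronal role. I could narrow it to muscle if pumping stays slow with another promoter that I have shown spares those neurons.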